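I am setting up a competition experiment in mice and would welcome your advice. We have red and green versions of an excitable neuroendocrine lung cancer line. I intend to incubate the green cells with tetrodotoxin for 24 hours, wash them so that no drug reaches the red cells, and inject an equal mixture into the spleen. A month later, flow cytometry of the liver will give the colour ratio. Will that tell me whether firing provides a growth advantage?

The green cells need to stay inhibited while they compete. A day of silence can provoke a compensatory rise in excitability, and your wash would release it. Green could then win because you stimulated it, while you concluded that firing is a handicap. Faster injection is unlikely to help, since the rebound can happen in the mouse.

1. Start with separate colony assays using vehicle, 1 µM tetrodotoxin throughout, and your treatment plus wash. Fewer colonies with maintained drug and more after washing would fit a growth benefit from firing. A brief viability test could miss both. Run a non-excitable line too, which should not respond.
2. Blot for phospho-CREB at baseline, under block and at several points after the wash. A surge suggests rebound, which you should confirm by electrical recording or calcium imaging if possible.
3. Give the green cells PSAM4-GlyR, a ligand-gated chloride channel, together with luciferase. This lets you inhibit one competitor inside the animal, where tetrodotoxin would be both unselective and too toxic.
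4. Confirm that its ligand, uPSEM817, stops their firing, because the chloride gradient determines the response. Then withdraw it and look for overshoot.
5. Dose mice intraperitoneally at 0.3 mg/kg on five days each week, with shorter breaks if you saw overshoot. Start on day three for competition during outgrowth, or cover injection onward for seeding.
6. Include mixtures in which neither colour carries the channel, and give each kind of mixture ligand or vehicle. For every mouse, divide the final green-to-red ratio by the injected ratio.

If ligand lowers that value only when green carries the channel, firing confers an advantage.

Support for this approach in animals is still slim, so use a pilot to choose group sizes. Resting the washed cells is no substitute for sustained inhibition, because the rebound is known only indirectly and nobody has established when it ends.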